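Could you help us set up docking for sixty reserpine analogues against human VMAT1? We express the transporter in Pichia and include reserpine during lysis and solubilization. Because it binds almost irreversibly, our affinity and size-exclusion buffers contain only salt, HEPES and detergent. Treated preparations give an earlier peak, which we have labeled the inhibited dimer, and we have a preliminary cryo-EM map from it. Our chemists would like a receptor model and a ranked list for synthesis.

A ranking made now could describe an empty pocket in the wrong conformation. Near-irreversible binding in energized membranes may not carry over to lysate or detergent. Your earlier peak establishes neither occupancy nor dimerization, because the transporter may have captured a host complex. Secure the receptor first.

1. Dose the purified protein, which matters most. Start with 100 µM reserpine, in molar excess, for two hours on ice. A proton gradient speeds binding, but binding can occur without one. Drug loaded this way can survive one drug-free sizing run and concentration.

2. If you want a weak amine substrate as a reference, add it last to a separate aliquot at 1–10 mM. Leave it for an hour on ice and freeze without removing it.

3. Compare sizing profiles from matched extractions with and without reserpine to confirm that early drug promotes the large species.

4. Identify that species. Look for color and extra gel bands, and search mass spectrometry data against the Pichia proteome.

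5. If it is a homogeneous host complex, consider keeping it, since the mass helps align a small transporter. You would then dose during extraction to obtain the particle and after purification to fill the site.

6. Freeze grids with and without the late dose, and compare pocket density and conformation. Begin your existing map with an empty, resting-state model, probably lumen-facing by analogy with VMAT2. Build reserpine only where density supports it.

7. Test any partner by colocalization and co-immunoprecipitation, and look for distortion against partner-free structures.

Dock the analogues once you have a demonstrably occupied pocket. This advice rests on one truncated transporter in one host, with late dosing shown only on a host complex, and other laboratories report mixed results. Treat the concentrations as starting points and let step 6 decide for your protein.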